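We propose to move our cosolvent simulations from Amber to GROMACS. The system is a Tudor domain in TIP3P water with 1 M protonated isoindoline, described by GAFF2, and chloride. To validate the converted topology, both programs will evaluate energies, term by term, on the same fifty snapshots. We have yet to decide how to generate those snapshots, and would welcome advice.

Review. A concentrated aromatic solute makes me think of clumping, which leaves fewer molecules free than were added. Protonated isoindoline does stack in this model despite its charge, and pocket searches counter that with a repulsive dummy atom at the ring centre.

Stacking misleads, however, only when the answer depends on which configurations are sampled. Here both programs receive identical coordinates, and a correct conversion must give matching energies whether the rings are piled up or scattered. Take fifty frames from a short, ordinary run with unmodified probes, match the cutoffs and electrostatics settings, and compare the terms as proposed.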